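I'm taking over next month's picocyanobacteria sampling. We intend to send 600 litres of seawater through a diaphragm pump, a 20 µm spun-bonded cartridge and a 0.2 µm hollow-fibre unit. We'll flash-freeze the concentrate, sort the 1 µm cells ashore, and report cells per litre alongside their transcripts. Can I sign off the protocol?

We look in only one of the places where the target could finish. Anything settling elsewhere is scored as absent. People growing adrenal tumour organoids meet this when they harvest a gel dome and miss those growing outside it. My overlooked place is the cartridge, and cells left there would lower both our abundance figures and our RNA yield.

So I won't sign yet. A 20 µm polymer cartridge can cut recovery of these cells to around 60%, probably by snagging them internally, and pleats alone barely help. I'll try 35 µm pleated polypropylene, which can perform like a 5 µm track-etched membrane, though the evidence comes from one strain. I'll compare their recoveries in replicate on our complete rig, go coarser if the cartridge falls short, and confirm with 600 litres.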